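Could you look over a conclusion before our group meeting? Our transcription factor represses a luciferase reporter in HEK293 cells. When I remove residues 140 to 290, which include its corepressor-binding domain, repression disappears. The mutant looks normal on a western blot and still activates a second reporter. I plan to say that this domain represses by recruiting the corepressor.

For now, say only that the mutant fails to repress. Removing that much can disable an intact neighboring segment while sparing expression and activation.

Cover residues 140 to 290 and both flanks with consecutive deletions of 10 to 25 residues, and test truncated fragments lacking the domain. If only a flanking deletion stops repression, and a fragment containing that flank represses alone, assign repression there.

Refill each inactivating gap with equally long scrambled or unrelated sequence, scoring both reporters separately. Any activity that returns probably needs the segment for spacing. Consider corepressors afterward.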